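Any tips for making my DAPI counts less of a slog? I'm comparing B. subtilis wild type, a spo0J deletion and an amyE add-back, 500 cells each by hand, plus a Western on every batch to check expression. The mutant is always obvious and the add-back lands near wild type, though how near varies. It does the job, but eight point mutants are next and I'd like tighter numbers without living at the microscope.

Automate the counting. Fix cells at an OD600 near 0.3, put them on 1% agarose pads, and capture phase, DAPI and a membrane stain compatible with fixation to split chains. Segment with MicrobeJ or Omnipose, then call anucleate cells by DAPI intensity, checking against one set you've already counted.

Your add-back sounds fine. At the mutant's usual 1 to 2% anucleate, 500 cells gives only five to ten events, and wild type often gives none, so that wobble is expected. Aim for about 5,000 cells from each of three independent cultures, with wild type and deletion in every batch.

Put all eight mutants into the same amyE construct and compare them with the add-back. Blot each once, then freeze pellets from later batches in case a result looks odd.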